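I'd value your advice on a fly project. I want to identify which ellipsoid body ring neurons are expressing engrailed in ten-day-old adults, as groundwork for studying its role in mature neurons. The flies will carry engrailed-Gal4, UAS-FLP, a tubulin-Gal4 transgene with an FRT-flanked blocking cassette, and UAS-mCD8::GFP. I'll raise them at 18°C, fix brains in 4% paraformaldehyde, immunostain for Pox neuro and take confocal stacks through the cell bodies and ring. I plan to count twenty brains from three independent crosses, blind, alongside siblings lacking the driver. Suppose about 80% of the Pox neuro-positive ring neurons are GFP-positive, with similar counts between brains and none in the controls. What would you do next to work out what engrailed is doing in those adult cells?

I'd first stain ten-day-old brains for Engrailed protein, because this result wouldn't show that the adult neurons express it. Could the label differ from the gene's real expression? Here it easily could, even with a perfectly faithful driver. Once FLP removes the cassette, tubulin-Gal4 keeps GFP on permanently in that cell and its descendants. A brief pulse in an embryonic neuroblast could give your 80%, and 18°C won't prevent that without Gal80ts. The driverless siblings only exclude leakiness.

So I'd co-stain for Engrailed and Pox neuro, remembering that the common 4D9 antibody also detects Invected. If the neurons are positive, move on to adult-only RNAi using Gal80ts. If they're negative, look at development.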